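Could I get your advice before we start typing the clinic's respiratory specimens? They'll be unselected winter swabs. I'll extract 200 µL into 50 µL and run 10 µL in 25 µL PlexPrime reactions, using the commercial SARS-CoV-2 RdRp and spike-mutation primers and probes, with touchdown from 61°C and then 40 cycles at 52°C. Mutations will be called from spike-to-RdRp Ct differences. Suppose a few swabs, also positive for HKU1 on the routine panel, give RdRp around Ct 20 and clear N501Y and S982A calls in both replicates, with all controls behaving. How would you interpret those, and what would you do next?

I'd read those as real SARS-CoV-2 infections with an Alpha-like mutation pattern, in people who also carry HKU1.

My first thought is whether HKU1 itself could produce the signals, since it's another betacoronavirus, RdRp is relatively conserved, and 52°C sounds permissive. But the two viruses are far apart at the nucleotide level, the touchdown makes the early cycles more stringent, and PlexPrime detection needs the partzymes to recognise the amplicon as well as the primers to bind. Mispriming would tend to give a late, weak signal in one channel. Here HKU1 would have to give an efficient Ct of 20 and also mimic two separate spike mutations, one in a receptor-binding region that is very different in HKU1. That isn't credible. Meanwhile, a few coinfections among unselected winter swabs are unsurprising, and stray contamination fits poorly with such strong signals and clean negative controls.

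So I'd report SARS-CoV-2 detected with N501Y and S982A, alongside the HKU1 result, and carry on typing. N501Y occurs in several lineages, but adding S982A points to Alpha, B.1.1.7. Two sites give only a presumptive lineage, so I'd send these through your usual sequencing route, particularly if Alpha wasn't circulating when they were collected. At Ct 20 you should have ample RNA for a full genome.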